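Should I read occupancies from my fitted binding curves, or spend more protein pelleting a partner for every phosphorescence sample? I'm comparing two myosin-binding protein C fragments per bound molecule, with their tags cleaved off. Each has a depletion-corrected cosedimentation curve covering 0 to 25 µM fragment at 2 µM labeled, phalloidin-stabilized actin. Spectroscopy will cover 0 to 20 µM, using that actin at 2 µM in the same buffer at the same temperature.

Tags can alter binding, but yours are gone. The subtler issue is using one assay's constants to interpret another, since apparent constants may fail when conditions change. On moving to more dilute actin, one fragment can bind about half the predicted amount while its relative follows the prediction. That halves its apparent effect per molecule, even with depletion corrected.

The mechanism is unknown, but the error requires an extrapolation, and you aren't making one. Both assays use 2 µM actin, identically treated, and your spectroscopic titration lies within the binding range.

Use the curves. A comparison per molecule needs each construct's occupancy measured under the functional assay's conditions, and you already have that. Read off the molecules bound per protomer at each fragment concentration, and plot angular amplitude against those values.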